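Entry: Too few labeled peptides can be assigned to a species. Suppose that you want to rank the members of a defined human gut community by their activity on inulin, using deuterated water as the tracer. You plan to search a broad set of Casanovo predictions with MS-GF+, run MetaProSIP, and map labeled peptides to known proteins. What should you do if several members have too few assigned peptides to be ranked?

Rebuild the database using only Casanovo predictions that score above 0.99, and repeat the search. Adding lower-scoring predictions is tempting, but in defined gut communities grown with deuterated or oxygen-18 water, 0.99 gives more labeled peptides than looser cutoffs do.

A species ranking depends on which sequence is credited with each labeled spectrum. In carbon-13 E. coli mock communities, permissive databases allow same-mass variants to displace reference peptides, so label is detected without the reference match you need. Whether the gut improvement comes from less competition or simply from a smaller database remains unsettled, and the fix is the same either way.

Run MS-GF+ on the original spectra with the new database, accept matches at a 1% spectrum-level false discovery rate, and rerun MetaProSIP. Don't just delete rows from a table of top hits, since that cannot reassign any spectrum. Map the new labeled peptides to known proteins and set aside those shared between members. Base the ranking on this new set, and leave any member that still has too few peptides unranked.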